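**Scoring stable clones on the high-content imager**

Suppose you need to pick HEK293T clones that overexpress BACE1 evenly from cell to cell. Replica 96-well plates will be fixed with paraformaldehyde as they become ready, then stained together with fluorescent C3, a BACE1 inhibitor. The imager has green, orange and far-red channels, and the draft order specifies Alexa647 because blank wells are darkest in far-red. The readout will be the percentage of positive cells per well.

1. Order Alexa488-C3 instead, or Alexa568-C3 if green is occupied. Even a solvent-facing dye alters C3 binding, and these two exceed Alexa647-C3 in potency by more than a hundredfold.
2. Reserve Alexa647-C3 for unfixed overexpressing cells. It does not stain after paraformaldehyde, so good clones would score as negative.
3. Rinse the fixed plates three times with PBS to remove fixative. Begin with 100 nM Alexa488-C3 for 15 minutes at room temperature, then wash.
4. Preincubate duplicate wells with 2 µM unlabeled C3 to reveal nonspecific signal, and set the positive threshold above those wells.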